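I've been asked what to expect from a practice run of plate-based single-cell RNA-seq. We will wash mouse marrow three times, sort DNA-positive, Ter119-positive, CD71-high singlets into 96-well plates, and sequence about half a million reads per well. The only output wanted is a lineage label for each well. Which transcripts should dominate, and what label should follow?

I'll be attributing a whole droplet's contents to one cell, and an unresolved group can pass for an individual. Yeast that fail to separate after division do that in a cytometer, where a cluster's fluorescence is booked to a single cell.

In blood leukocyte sorts, some 40% of good wells can contain globin despite lysis and washing, probably from red cells slipping in alongside. There it needs scoring and modelling as a covariate.

But a companion can only falsify my label if it belongs to a different lineage from the target. Nucleated cells with Ter119 and high CD71 are erythroblasts, which make abundant globin themselves. An extra red cell would leave the answer unchanged.

I'll predict strong alpha- and beta-globin expression in most wells, apply ordinary quality control, and label them erythroid, with no globin adjustment.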